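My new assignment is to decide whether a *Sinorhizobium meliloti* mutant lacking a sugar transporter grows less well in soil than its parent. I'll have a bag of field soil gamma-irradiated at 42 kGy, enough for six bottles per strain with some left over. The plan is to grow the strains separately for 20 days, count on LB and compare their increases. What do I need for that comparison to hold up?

Above all, I need to know whose colonies I'm counting. That dose may leave live bacteria in the soil. If they added a similar number to both totals, a poorly growing mutant would look closer to its parent than it really is.

The leftover soil will become controls, moistened and incubated like the rest but given no cells. I'll spread extracts on LB on days 0, 10 and 20 and wait at least a week before calling any plate empty. Empty plates let me use the totals, with the detection limit noted.

Colonies would mean restarting with autoclaved soil. I'd put 40 g dry equivalent in each final 500 mL glass bottle, slacken the screw caps and give all bottles a single 20 minutes at 123°C and 17 psig, no more than a few days before inoculating. That doesn't guarantee sterility, so the controls would be repeated too.

Once they come up clean, I'll calculate log10(final CFU per gram ÷ initial CFU per gram) for each bottle and compare the strains.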